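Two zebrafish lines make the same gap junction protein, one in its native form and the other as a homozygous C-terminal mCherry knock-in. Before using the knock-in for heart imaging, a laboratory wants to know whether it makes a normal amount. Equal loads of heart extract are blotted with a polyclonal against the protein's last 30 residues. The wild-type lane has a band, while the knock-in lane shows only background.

First, probe both extracts with an antibody directed away from the tagged end, and look for a knock-in band about 27 kDa above the native one. The need for this follows from how a band forms.

In the linear range, a loading-corrected signal is S = kP, where P is the amount of protein and k is the signal produced per molecule. Comparing the lines gives

S(fusion) / S(native) = [k(fusion) / k(native)] × [P(fusion) / P(native)].

Reading this as relative expression assumes equal values of k. Yet a short immunogen may elicit antibodies to very few epitopes. If those include the terminal carboxyl group, joining mCherry to it can drive k(fusion) to zero. Unfolding cannot undo a peptide bond, so the signal ratio is then zero for any amount of fusion.

A distant epitope is chemically unchanged. Given comparable transfer, its two values of k should roughly cancel, and the signal ratio estimates relative expression.

The argument cannot predict which sera fail. A fusion band seen only with the distant antibody shows that this one does, while two blank blots leave expression unconfirmed.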